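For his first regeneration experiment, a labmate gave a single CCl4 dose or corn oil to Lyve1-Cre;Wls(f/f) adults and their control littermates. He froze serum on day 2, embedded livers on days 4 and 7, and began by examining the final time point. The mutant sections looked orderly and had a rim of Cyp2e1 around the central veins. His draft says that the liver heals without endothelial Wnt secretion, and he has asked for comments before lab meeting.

An orderly day 7 section can come from a liver that healed or from one that was never damaged. The second is likely here. When endothelial Wls is missing before a single CCl4 dose, injury can be undetectable even though some hepatocytes retain Cyp2e1.

He should assay the frozen serum for ALT/AST and examine the day 4 blocks for necrosis and perivenous F4/80-positive cells, comparing each genotype with its own oil group. If only the controls were injured, his claim about healing has to go. He needs these measurements because weakened zonation in other mutants can leave injury reduced or unchanged. The evidence for full protection is also limited, so a pilot with an earlier bleed would help check for fleeting damage.

To answer his original question, he should give Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls CCl4 first, then three daily tamoxifen doses, with matching groups spared the CCl4. Once early injury proves comparable, he can follow glutamine synthetase, Cyp2e1 and E-cadherin around days 5, 7 and 15.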